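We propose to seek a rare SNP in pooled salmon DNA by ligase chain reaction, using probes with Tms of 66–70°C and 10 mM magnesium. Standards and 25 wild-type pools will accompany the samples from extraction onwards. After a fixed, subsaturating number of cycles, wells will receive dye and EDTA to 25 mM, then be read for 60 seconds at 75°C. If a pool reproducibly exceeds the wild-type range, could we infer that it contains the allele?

Reviewer's comment: Contaminated reagents are the usual objection, but they would also raise the wild-type pools processed alongside. The long, hot read catches the eye, because measuring a live reaction gives it more time to make mistakes. In real-time LCR, such holds probably let ligase join transiently paired probes, and later cycles amplify that background until it hides rare alleles.

That requires working ligase during the read. Here the EDTA has already bound the magnesium that the enzyme needs, and no cycling follows. A pool consistently above the wild-type range can reasonably be scored as containing the allele, and the 60-second read can stay as written.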